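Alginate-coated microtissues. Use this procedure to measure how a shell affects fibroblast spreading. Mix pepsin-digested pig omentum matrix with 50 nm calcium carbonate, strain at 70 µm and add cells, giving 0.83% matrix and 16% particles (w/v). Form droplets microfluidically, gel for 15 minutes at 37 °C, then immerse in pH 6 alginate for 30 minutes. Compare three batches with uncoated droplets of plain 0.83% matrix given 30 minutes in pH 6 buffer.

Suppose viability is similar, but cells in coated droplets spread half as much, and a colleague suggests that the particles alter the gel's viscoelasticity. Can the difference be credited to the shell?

Your two groups differ in their cores as well as their shells, because only the coated droplets contain calcium carbonate. A trace additive might not matter, but 16% w/v is about 19 times the mass of the matrix and roughly 6% of the volume. Well-dispersed inert spheres at that fraction would stiffen a gel only modestly. However, 50 nm particles have an enormous surface area and can aggregate, adsorb protein and alter collagen assembly. In such a dilute gel, changes in stiffness, stress relaxation or pore space could plausibly halve spreading. Your colleague's concern is therefore substantial, and any later dissolution would not undo the particles' presence during gelation.

The pH 6 treatment does not cancel between groups either. Your loaded cores contain the equivalent of about 1.6 M calcium carbonate, which consumes acid and releases calcium. Their cells experience higher calcium and less acidity than the controls. This is probably the smaller effect if it is brief, but residual mineral could prolong it, and similar viability does not show that adhesion is unaffected.

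You can credit the difference only to the particles and coating together. Add particle-loaded droplets given the same pH 6 treatment without alginate, and check that residual mineral is comparable. If these spread like plain droplets, the shell is implicated. If they spread as poorly as coated ones, the particles suffice to explain the result. The comparison between loaded droplets with and without alginate is your measure of the shell's effect.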